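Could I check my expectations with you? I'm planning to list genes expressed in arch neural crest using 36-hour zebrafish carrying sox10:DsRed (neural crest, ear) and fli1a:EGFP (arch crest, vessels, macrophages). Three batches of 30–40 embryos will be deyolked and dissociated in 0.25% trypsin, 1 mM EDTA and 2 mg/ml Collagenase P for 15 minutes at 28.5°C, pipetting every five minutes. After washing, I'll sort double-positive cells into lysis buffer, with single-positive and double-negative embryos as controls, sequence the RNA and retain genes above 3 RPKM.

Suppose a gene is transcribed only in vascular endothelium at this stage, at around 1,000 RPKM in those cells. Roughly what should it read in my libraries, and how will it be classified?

Endothelium carries EGFP alone, so ideally I'd collect none. But 3 RPKM out of 1,000 means that endothelial cells need supply only 0.3% of the library's mRNA for this gene to pass.

Would the handling deliver that much? EDTA loosens junctions, but also binds the calcium that collagenase needs. Trypsin and pipetting rupture some cells, releasing sticky DNA and fragments, and pelleting during washes presses everything together. Arch crest directly surrounds the arch vessels, so some endothelial cells will probably stay attached to crest cells and sort as double-positive events. The control embryos set fluorescence gates but cannot exclude such pairs, and singlet gating only reduces them. Washing removes most free RNA, but the lysis buffer captures every passenger and prevents a purity check on that collection. Roughly 1–3% endothelial RNA seems plausible even for a good sort.

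I therefore expect roughly 10–30 RPKM, depending on actual purity, and the gene will probably be wrongly listed as expressed in arch crest. I'd gate tightly on live singlets, sequence the single-positive fractions too, and flag genes that are many times higher there than in double-positive cells. Endothelial markers such as kdrl and cdh5 would calibrate the carryover.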